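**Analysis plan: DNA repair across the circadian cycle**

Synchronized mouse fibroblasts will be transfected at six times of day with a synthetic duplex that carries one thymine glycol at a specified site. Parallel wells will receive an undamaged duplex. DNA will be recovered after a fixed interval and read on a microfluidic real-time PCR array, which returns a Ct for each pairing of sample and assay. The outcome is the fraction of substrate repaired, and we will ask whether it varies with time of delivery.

**1. Primer and enzyme.** The test primer will span the lesion and end one nucleotide past it (+1), and it will be extended by non-proofreading Taq. For a lesion at template position n, a penultimate A will face n and the terminal base will face n−1. We anticipate a delay of around five to six cycles for unrepaired DNA, because this overlap does not bypass the block. A primer set several bases back would permit enough read-through to mimic several percent repair. Mixes containing a proofreading enzyme are excluded, as they reduce the delay to roughly one cycle.

**2. Position check.** Since +1 is not established as best in every sequence, endpoints −1 through +2 will be screened on the array with pure damaged and intact templates. We will adopt the largest separation compatible with efficient amplification of intact DNA.

**3. Cycling.** Annealing will drop from 64 to 60 °C over ten cycles and stay at 60 °C for thirty. If separation is inadequate, we will use a single locked nucleic acid at the 3′ base and accept slower amplification.

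**4. Template.** Input will be titrated, starting within 1 attomole to 1 femtomole per reaction, to avoid both low-input false positives and amplification during touchdown. The complementary strand will be 3′-blocked and will lack the second primer's site.

**5. Estimation.** Each sample will also be assayed at a lesion-free reference region on the same molecule. We define ΔCt = Ct(test) − Ct(reference) and ΔΔCt = ΔCt(sample) − ΔCt(undamaged control). Provided doubling is nearly perfect, f = 2^(−ΔΔCt). Time points will be compared on (f − b)/(1 − b), where b is f for untreated damaged substrate.

**6. Validation.** Defined mixtures must resolve the expected repair levels, and NTH1 knockdown should lower the estimate.

**7. Scope.** Comparisons will be made within a passage, because readings can move by several cycles between passages. Conclusions will concern recovered synthetic DNA and will not extend to chromatin.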